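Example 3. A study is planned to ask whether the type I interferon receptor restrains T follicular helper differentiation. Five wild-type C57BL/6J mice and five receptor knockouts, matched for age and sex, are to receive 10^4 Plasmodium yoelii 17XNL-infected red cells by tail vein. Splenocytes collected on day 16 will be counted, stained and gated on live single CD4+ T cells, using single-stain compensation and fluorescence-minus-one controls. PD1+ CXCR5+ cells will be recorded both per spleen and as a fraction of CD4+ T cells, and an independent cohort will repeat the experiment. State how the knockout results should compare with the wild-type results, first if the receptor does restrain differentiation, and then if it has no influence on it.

If the receptor restrains differentiation, knockouts should have both a higher fraction of PD1+ CXCR5+ cells among CD4+ T cells and more of these cells per spleen. If it has no influence, the fraction should be similar in the two genotypes, as should the number in spleens of comparable cellularity.

Removing a brake allows more responding CD4+ T cells to adopt the follicular helper phenotype, enriching them within the CD4+ population and raising their total. Malaria greatly enlarges the spleen, so could larger knockout spleens mimic this effect? They could raise the absolute count, but the design also records the fraction, which a general increase in cell number leaves unchanged. For illustration, doubling a pool from 10 million to 20 million CD4+ T cells at a constant 10% doubles the Tfh count while the frequency stays at 10%. Spleen size therefore cannot produce the predicted pattern by itself.

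A rise in both measures, reproduced in the independent cohort, would support restraint by the receptor.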